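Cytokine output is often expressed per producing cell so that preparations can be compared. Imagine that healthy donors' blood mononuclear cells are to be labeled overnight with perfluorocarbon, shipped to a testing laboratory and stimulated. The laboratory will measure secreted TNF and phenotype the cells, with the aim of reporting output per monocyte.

The customary denominator, viable cells multiplied by the unlabeled monocyte frequency, assumes that labeling preserves composition. However, overnight perfluorocarbon labeling with transport can leave the measured human CD11b+CD14+ frequency at about 5–12% of the cultured unlabeled value, with viability nearly unchanged. Dividing by the labeled CD14+ count is also unsafe, because monocytes might be present but stain weakly.

Instead, ship identically harvested labeled and unlabeled cultures, and use beads to count live monocytes by CD33 and HLA-DR without requiring CD14. Divide each well's TNF by the monocytes actually plated from that culture.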